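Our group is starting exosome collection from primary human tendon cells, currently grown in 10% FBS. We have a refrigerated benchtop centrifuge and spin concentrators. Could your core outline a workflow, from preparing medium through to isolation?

With your equipment, we'd isolate by ultrafiltration followed by size exclusion, so the main purchase is a column such as a qEV.

- Expand cells in your usual medium, staying around passages 2 to 4 because tendon cells drift. Start with four to six T175s.
- Prepare serum-free basal medium with ITS and test one flask for 48 hours. If viability falls below 90%, use 2 to 5% commercial EV-depleted FBS, since a benchtop spin alone won't pellet serum vesicles. Avoid depleting FBS in your 100 kDa concentrators, which also remove most serum protein, including growth factors. Whichever medium you choose, compare cell counts with your usual one, since viability can miss stalled growth.
- At 70 to 80% confluence, rinse twice with PBS and add 15 to 20 mL per flask. Collect after 48 hours and count the cells.
- Spin at 4 °C, at 300 g for 10 minutes, 2,000 g for 20 and 10,000 g for 30. A 0.22 µm filter can replace the last spin.
- Concentrate to 0.5 mL in rinsed 100 kDa units at about 3,000 g, keeping the membrane wet.
- Run the column in filtered PBS, collecting 0.5 mL fractions. Pool the particle peak ahead of the protein, and freeze aliquots in low-binding tubes at −80 °C.

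Check the first prep by particle counting, electron microscopy and blotting for CD81, TSG101 and calnexin, which should be depleted. Process unconditioned medium alongside to measure background. If yield is low, pool a second harvest.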